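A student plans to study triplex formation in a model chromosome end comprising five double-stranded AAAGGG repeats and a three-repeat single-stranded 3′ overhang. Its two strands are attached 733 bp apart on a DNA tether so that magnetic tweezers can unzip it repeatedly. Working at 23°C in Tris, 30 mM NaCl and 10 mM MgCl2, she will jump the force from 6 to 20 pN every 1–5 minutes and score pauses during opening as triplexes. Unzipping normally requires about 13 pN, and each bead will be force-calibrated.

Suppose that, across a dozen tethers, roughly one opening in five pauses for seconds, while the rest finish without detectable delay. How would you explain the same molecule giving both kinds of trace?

I start with what this end can do while it waits at 6 pN. The duplex has purines on one strand and pyrimidines on the other, and the AAAGGG repeat has mirror symmetry. A purine overhang can therefore fold back into the major groove and form reverse Hoogsteen G·GC and A·AT triplets. That kind of triplex is favoured by magnesium and needs no acidic pH, so the conditions suit it.

Could magnesium simply make the ordinary duplex stall? It does stabilize base pairing, but it would have to raise the unzipping force from about 13 pN to nearly 20 pN, and my rough expectation is an increase of only a few piconewtons. These 30 base pairs are half GC, with no long GC clamp, and should open almost immediately. The same duplex is also present in every cycle, so it poorly explains a distinct minority of openings lasting seconds.

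I also wonder about a G-quadruplex. The overhang has only three G tracts, so it would need to borrow a fourth from the duplex or fold while the strands are apart. With no potassium, only 30 mM sodium, all-adenine loops and a complementary strand tethered nearby, I expect that to compete poorly.

My explanation is that the same molecule occupies different conformations when the force jumps. In about one cycle in five, the overhang has folded into a triplex, which blocks the fork until thermal motion releases the third strand. In the others, it is unfolded or too weakly docked to give a detectable delay. Each opening resets the molecule for another attempt. The 20% is thus the probability of having a sufficiently long-lived triplex after that wait at 6 pN, and it reflects equilibrium occupancy only if it no longer changes with waiting time. Scoring the pauses as triplexes is reasonable, and removing or scrambling the overhang should largely abolish them.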